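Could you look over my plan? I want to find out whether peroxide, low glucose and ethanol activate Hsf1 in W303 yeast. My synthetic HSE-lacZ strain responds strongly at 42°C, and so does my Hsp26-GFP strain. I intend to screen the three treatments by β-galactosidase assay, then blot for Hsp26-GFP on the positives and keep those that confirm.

Drop the confirmation rule, because it could discard real responses. Despite good heat induction, HSE-lacZ can miss starvation, while Hsp26-GFP can miss peroxide. You would lose one at screening and the other at confirmation.

Run both strains against all three treatments in exponential growth, varying dose and time. Divide each signal by its matched mock, and assign each stress whichever reporter responds reproducibly. Either alone makes a candidate, which you then test by mutating that promoter's heat shock elements. Labs disagree about these blind spots, so let your pilot decide.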